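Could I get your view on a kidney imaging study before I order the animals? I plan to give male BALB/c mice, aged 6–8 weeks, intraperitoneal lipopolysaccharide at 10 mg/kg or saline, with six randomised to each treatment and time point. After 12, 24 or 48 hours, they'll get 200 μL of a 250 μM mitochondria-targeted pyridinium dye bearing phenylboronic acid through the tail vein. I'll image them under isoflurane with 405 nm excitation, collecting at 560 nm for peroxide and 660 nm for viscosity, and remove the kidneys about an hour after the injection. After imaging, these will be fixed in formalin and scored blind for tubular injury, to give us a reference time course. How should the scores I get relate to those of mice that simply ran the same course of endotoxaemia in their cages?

I'd expect the scores to be much the same as in mice left in their cages, with little injury after saline and patchy tubular vacuolation, swelling and brush border loss after lipopolysaccharide.

What gives me pause is the dye. A lipophilic cation accumulates in mitochondria, proximal tubules are full of them and take up organic cations, and so the probe could conceivably add to the injury it reports. For that to move your scores, though, it would have to cause visible structural damage at this dose before you remove the kidneys.

You're giving 50 nmol, which in a 20 g mouse is 2.5 μmol/kg, or roughly 1 mg/kg for a typical dye of this kind. That is a small, single dose, even allowing for some concentration in the kidney. The timing is more persuasive still. Toxic tubular injury generally takes several hours to days to become scorable, and the dye gets about one hour, against 12 to 48 for the endotoxin. An already stressed kidney might be more sensitive, but it would take a severe acute insult to change its grade that quickly. Your saline mice also get the same dye and anaesthetic, so outright toxicity would be visible there.

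The straightforward expectation holds. Your scores should match those of unimaged endotoxaemic mice within ordinary variation between animals, and you can use them as your reference time course.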